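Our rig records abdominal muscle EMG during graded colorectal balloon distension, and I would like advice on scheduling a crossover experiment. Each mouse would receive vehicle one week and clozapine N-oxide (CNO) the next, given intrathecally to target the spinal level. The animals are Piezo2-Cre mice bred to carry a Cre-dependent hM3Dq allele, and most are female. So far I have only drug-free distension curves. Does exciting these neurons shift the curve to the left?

Every response from this cross reflects receptor expression across the Piezo2 lineage, well beyond the gut. In females, activating that population disturbs breathing, whatever instrument is recording. An intrathecal dose of just 78 pmol can produce dyspnea within half an hour. Systemic doses that males tolerate are lethal, and reducing them has yielded no safe, effective range.

Rebuild the cohort from Piezo2-Cre animals without the hM3Dq allele, because adding virus to your present mice leaves the danger in place. Mix about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry with 20 µL of saline, and place it in the colon's muscle wall at four points over a 1 cm stretch, 3 cm from the anus. Begin the crossover two months later, using 2 mg/kg intraperitoneal CNO with close respiratory monitoring. Distend within one to two hours. Histology should show label at T13–L2 and L6, but not L4.

Enroll males to demonstrate that activation works, and test sex by treatment. Female curves may not move, although that expectation rests on sparse pressure data and your EMG could differ.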